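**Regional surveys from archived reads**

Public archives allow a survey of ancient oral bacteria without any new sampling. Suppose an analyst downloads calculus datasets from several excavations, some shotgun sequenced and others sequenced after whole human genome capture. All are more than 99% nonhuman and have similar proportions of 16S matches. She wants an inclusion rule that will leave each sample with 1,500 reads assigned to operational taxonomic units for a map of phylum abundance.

A single cutoff on 16S matches will overrate the captured datasets, because capture can halve the fraction that receives an assignment despite these reassuring summary figures. Require 1,500/p matches for shotgun samples and 1,500/(0.5 × p) for captured ones, where p is the shotgun assignment rate. At p = 0.4, the cutoffs are 3,750 and 7,500. Base final inclusion on actual assigned counts. Captured samples that qualify should retain similar phylum proportions. Evidence is limited, so check both the factor and the profiles, at equal depth, using libraries deposited in both forms.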